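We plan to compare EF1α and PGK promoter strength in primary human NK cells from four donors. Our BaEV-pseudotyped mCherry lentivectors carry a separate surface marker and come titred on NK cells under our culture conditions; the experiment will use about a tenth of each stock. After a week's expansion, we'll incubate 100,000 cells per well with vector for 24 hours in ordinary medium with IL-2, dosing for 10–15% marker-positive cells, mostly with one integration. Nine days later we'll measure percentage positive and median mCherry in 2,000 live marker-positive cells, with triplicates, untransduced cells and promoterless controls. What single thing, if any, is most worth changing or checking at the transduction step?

Let's start with getting enough vector in. Primary NK cells are hard to transduce, and BaEV vectors are often helped by RetroNectin or Vectofusin-1, so we might worry that ordinary medium will leave us with very few positives. But our titres were measured on NK cells under our culture conditions, so that inefficiency is already built into the dose. We also need only a tenth of each stock. An enhancer would save vector we can spare while making our titres a poorer guide.

We could be misled more quietly if one vector delivered extra copies and its promoter therefore looked stronger. At 10–15% positive, Poisson statistics put only about 5–8% of transduced cells above one integration. Uneven susceptibility among NK cells would raise that somewhat, and donors will differ. Still, even a donor reaching 30% would nominally have over 80% single-copy cells among the positives, so the median would shift little. We compare promoters within each donor, and percentage positive will reveal any serious mismatch.

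Next, particles can carry mCherry or marker protein into cells, and unintegrated DNA can express briefly. That could distort a reading at two days, but nine days of turnover and division should leave little of either, and the promoterless controls help show the remaining background. Because we gate on a separate marker, cells with weak mCherry expression still count, so we avoid flattering the weaker promoter by selecting only its brightest cells.

Finally, will we have enough events? Our 100,000 cells should give 10,000–15,000 positives per well without any growth. We could lose more than half and still collect 2,000, which is ample for a median.

None of these risks looks large enough to justify a change or an extra check at transduction, so we go ahead as planned.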